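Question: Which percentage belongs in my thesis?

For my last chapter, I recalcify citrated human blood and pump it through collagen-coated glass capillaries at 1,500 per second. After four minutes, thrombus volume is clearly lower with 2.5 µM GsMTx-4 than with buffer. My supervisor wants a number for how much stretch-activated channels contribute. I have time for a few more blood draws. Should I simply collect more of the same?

Best answer: Spend those draws comparing 1 µM NF449 plus GsMTx-4 against NF449 alone. NF449 shuts down P2X1, an ATP-gated channel that helps thrombi enlarge. Your peptide dose happens to reduce P2X1 calcium signals by approximately 40%, so the buffer comparison can give stretch-activated channels too much credit, however often you repeat it. With NF449 in both capillaries, that side effect cannot explain a difference.

For each draw, the thesis number is 100 × (1 − volume with both drugs/volume with NF449). Present it as GsMTx-4-sensitive volume under P2X1 blockade. Keep running buffer and peptide-only capillaries too, with solvent matched throughout, so you can also state the loss as a share of untreated volume.

Your citrate deserves attention, because what is seen in PPACK blood may not carry over. If NF449 alone changes nothing, P2X1 may be desensitised or your antagonist may have failed. Test the stock beforehand on washed platelets with external calcium and 0.32 U/mL apyrase, where it should completely prevent the calcium rise evoked by 10 µM α,β-methylene ATP.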